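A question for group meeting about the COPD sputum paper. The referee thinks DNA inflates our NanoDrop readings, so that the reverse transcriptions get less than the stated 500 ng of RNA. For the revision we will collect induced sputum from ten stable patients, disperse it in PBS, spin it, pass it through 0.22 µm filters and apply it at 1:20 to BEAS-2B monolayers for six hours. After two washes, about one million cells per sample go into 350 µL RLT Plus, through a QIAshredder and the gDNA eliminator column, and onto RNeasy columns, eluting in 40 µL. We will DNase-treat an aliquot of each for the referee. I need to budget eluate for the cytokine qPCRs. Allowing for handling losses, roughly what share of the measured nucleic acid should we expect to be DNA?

The NanoDrop cannot distinguish DNA from RNA, so the referee's mechanism is possible, but I need to see whether enough DNA could reach the eluate. A million epithelial cells typically contain around 10 to 20 µg of RNA and 6 to 10 µg of DNA. Too many cells would overload the eliminator column, while very few would let trace contamination dominate. This input is comfortably between those extremes, and the QIAshredder deals with viscosity. I would expect nearly all the cellular DNA to be removed.

The sputum gives me more pause, because COPD airways contain extracellular neutrophil DNA, and fragments can pass a 0.22 µm filter. Short ones might also escape the eliminator. But I am extracting washed cells after exposure to a diluted supernatant. Assuming a generous 100 µg/mL in the filtrate and 2 mL of medium, each well receives 10 µg. Some could stick to the monolayer, but even to supply a tenth of the reading, about a tenth of that entire dose would have to survive both washes, evade the eliminator and be recovered on the RNA column. That seems unlikely.

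Could the exposure shrink the RNA yield enough to change this? Extensive killing could, but about a million cells are being harvested, and RLT Plus inactivates sputum RNases at lysis.

Handling losses reduce the amount recovered without much changing its composition. They can, however, masquerade as DNA, because cleanup after DNase might typically lose 10 to 30% of the RNA. I would therefore compare each digested aliquot with a mock-treated one taken through the same cleanup.

I expect DNA to be about 1 to 2% of the measured nucleic acid, and am fairly confident it will be under 5%, probably too little for the NanoDrop comparison to resolve. Assuming 10 µg recovered in 40 µL, I would budget about 2 µL per 500 ng reverse transcription, with no extra allowance for DNA.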